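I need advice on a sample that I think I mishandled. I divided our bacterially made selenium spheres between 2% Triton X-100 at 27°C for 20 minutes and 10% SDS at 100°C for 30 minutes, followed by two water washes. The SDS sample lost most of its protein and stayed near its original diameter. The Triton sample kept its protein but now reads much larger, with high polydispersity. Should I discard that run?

Keep it, because the result may be real. Triton can leave more cap behind than boiling SDS and still cause worse aggregation. It may disturb a stabilizing inner layer while SDS lingers as a charged stabilizer, although that explanation is unproven.

1. Start with electron microscopy of both samples and untreated material. Survey several fields, as clusters can coexist with single spheres. Your Triton diameter is unreliable at high polydispersity.
2. Repeat all three conditions on three independent batches with identical washing. Read diameter, polydispersity and zeta potential in water in triplicate. This ordering does not appear in every lab, so confirm it in yours.
3. Quantify the cap independently on pelleted, resuspended particles. Include carbohydrate and especially lipid, which is likely to outweigh protein. Normalize to dry mass and calculate each loss as 1 − treated/untreated.
4. Compare 0, 10 and 30 minutes of boiling in SDS against untreated particles before trusting its apparent harmlessness. A single strain can give steady diameters or stepwise growth with cap loss, and the discrepancy remains unexplained.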